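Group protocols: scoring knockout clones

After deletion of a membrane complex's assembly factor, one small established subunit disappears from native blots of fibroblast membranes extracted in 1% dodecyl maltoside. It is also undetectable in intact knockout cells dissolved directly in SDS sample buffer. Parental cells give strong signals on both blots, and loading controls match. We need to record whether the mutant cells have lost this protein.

The whole-cell SDS blot is blank too. A missing native band calls for less detergent when a subunit might have been stripped during extraction, but stripping cannot remove it from a total lysate.

1. Record the protein as lost to below detection, because it was missing before membranes were prepared.
2. Keep the standard detergent, since using less cannot restore absent protein.
3. Confirm with another clone and diluted parental lysate, because blot performance differs between labs and you need your own detection limit.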